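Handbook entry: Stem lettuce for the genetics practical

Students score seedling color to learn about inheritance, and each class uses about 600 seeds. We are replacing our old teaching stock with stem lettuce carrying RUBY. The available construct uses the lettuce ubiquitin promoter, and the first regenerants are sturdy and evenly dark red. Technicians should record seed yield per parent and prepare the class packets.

1. Rebuild the teaching stock with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Its weaker expression gives pink plants that usually set seed.

2. Allow only 0–50 selfed seeds per existing dark red parent. Sturdy growth and yellow pollen can conceal apparent male sterility.

3. Preserve those lines by dabbing wild-type pollen on their stigmas from the first bloom, since the female side can still work. Collect tagged heads after about two weeks, expecting tens of seeds.

4. Check survival and filled seed before promising packets, because this guidance comes from a few plants of other cultivars.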